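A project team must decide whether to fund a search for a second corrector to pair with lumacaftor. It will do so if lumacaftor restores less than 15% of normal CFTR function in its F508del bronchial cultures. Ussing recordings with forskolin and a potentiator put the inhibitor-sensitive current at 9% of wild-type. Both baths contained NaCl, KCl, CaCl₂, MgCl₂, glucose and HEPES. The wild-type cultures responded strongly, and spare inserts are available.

**1. Does the 9% figure settle the funding decision?**

No. The baths lacked phosphate, which supports current through corrector-rescued F508del-CFTR. Without it, lumacaftor-treated airway cells can lose more than half their current, enough to move a result across this threshold.

**2. Why doesn't normalizing to healthy wild-type cultures protect the decision?**

Wild-type current is not detectably affected by the omission. The numerator shrinks while the denominator holds, so the percentage falls even though the controls look excellent.

**3. What should the team do before committing money?**

It should record corrected, vehicle-treated and wild-type inserts with 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄ in both baths at pH 7.4, reducing KCl to offset the 4.9 mM added potassium. Apical sodium must stay, because the effect requires it. The value to compare with the threshold is 100 × I(corrected)/I(wild-type), where I is the CFTRinh-172-sensitive current. Multiplying the old result by a fixed factor is unsafe because the evidence covers few conditions. Matched phosphate-free inserts will show how much these particular cultures are affected.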